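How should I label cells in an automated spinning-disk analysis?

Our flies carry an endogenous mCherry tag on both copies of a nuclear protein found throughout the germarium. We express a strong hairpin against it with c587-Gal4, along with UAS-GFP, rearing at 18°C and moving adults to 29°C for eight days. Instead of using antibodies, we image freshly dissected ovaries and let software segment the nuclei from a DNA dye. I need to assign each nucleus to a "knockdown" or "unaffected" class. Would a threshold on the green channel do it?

Assign the classes from the mCherry signal, one cell type at a time. A green threshold would put cap cells in the unaffected class, yet c587 RNAi can deplete them even on your schedule. Gal4 activity too weak to give visible GFP probably still makes enough hairpin to silence a gene. The driver is also active in most somatic precursors of the larval ovary, and protein lost then may not be replenished.

1. Start by expecting strong loss in escort cells, loss in early follicle cells, and reduced or undetectable protein in cap cells. Germ cells should be spared. List the terminal filament as presumably spared but unverified.

2. Classify nuclei without the green channel. Cap cells form a tight cluster at the base of the terminal filament. Validate your rules on fixed ovaries carrying PZ1444, which labels cap and escort cells, and separate those two by position and shape.

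3. Image tagged controls lacking the hairpin with the same temperature schedule and settings. For each cell type, calculate fraction remaining = (knockdown mCherry − background) / (control mCherry − background). Compare cap cells with control cap cells, since they may normally be dimmer than escort cells.

4. If the software needs an internal reference, give it germ cells. Normalizing to depleted cap cells would make the knockdown elsewhere look weaker.

5. Repeat with an independent hairpin, and image some females before the shift. Ovaries that look normal at 18°C may already be short of protein. Gal80ts can limit that early loss, but it will not block weak adult activity at 29°C.

6. Put every depleted cell type in the knockdown class, and attribute phenotypes to that whole group.

The cap cell evidence is qualitative and covers few proteins. A stable protein might persist there, so let your own measurements set the final labels.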